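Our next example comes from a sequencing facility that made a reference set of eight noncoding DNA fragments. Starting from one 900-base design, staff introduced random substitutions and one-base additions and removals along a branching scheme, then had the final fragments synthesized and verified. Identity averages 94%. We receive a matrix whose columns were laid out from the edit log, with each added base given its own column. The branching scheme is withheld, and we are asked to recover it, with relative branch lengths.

The natural choice is a likelihood that uses both substitutions and indels. Before running it, recall what can spoil that choice. When an aligner like ClustalW has to guess the columns, it tends to compress them, placing bases of separate origin together. An indel model believes that everything in a column descends from one residue, so it builds a false account. That can cost it all of its advantage in topology, even among very similar sequences.

Now ask who made our columns. They came from the edit log. Every base sits with its real relatives, and no aligner has had an opportunity to merge anything. We can go ahead.

First, load the matrix as supplied, keeping the gapped columns, since they contain part of the history that we want.

Second, confirm that the event lengths suit the model. A method that treats columns independently would count one long deletion many times. Here each edit affected one base, so that requirement is met.

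Third, choose a substitution model, add the single-residue indel process, and estimate the insertion and deletion rates along with the other parameters.

Fourth, search over topologies, optimizing branch lengths on each, and retain the tree with the highest likelihood.

Fifth, resample the columns and repeat the search to see how firmly each grouping is supported.

Finally, report the tree with its support values. When the facility reveals its scheme, compare the groupings. Then rescale both trees so that their average branch is one, and compute the branch score distance to assess the lengths as well.

What would we gain by treating these gaps as unknown characters? We would simply lose valid evidence. A short branch with few edits may still defeat us, but for both of the requested quantities, modeling the indels is the better bet.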